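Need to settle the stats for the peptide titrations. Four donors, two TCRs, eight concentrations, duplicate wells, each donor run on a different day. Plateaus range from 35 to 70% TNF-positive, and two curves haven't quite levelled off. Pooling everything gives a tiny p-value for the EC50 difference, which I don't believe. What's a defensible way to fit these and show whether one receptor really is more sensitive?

Fit a curve for each donor and TCR, then compare log EC50 values with a paired t-test across the four donors. Pooling treats wells as independent biological replicates, which is why the p-value is so small. Pairing removes shared donor and day effects, although you can't separate the two.

Average the duplicates and fit a four-parameter logistic against log concentration, fixing the bottom to the matching no-peptide value. Let the tops vary, since 35 to 70% is too wide to share. Avoid normalising to the highest observed response, which makes unfinished curves look more sensitive than they are.

For the two unfinished curves, inspect the profile likelihood intervals for the top and EC50. If they are reasonably bounded, keep the fits. Otherwise, share the Hill slope between receptors within that donor, provided the complete curves support similar slopes. Then refit with the top fixed at several plausible values, from the highest observed response to around 80%, and see whether the conclusion holds. An EC50 that remains unconstrained should be reported as a lower bound.

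Calculate the four within-donor differences in log10 EC50. Their mean, plus or minus 3.18 standard errors, gives the 95% confidence interval, and back-transforming gives the fold difference. Show each donor's curves alongside a plot of paired EC50 values, and compare plateaus separately. Skip the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs. A nonlinear mixed model becomes more useful with additional donors but can be unstable with four.

I'd call one receptor more sensitive if the interval excludes a ratio of one and the shift survives those refits. Check surface TCR levels and gate on transduced cells, since expression can affect both plateau and EC50. If the result is borderline, use the observed spread to size a confirmatory set of donors, extending the titration 10 to 100-fold higher with both receptors on each plate.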